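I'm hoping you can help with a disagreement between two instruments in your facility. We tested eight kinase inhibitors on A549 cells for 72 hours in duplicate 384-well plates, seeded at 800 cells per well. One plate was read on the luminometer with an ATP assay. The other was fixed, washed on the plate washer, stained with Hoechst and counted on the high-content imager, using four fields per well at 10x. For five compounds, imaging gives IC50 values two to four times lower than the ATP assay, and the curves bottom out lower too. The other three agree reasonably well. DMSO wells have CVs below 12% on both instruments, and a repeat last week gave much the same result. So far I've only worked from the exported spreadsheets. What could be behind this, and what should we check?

My best bet is that both instruments are right, and those five compounds leave fewer but larger cells. Arrested cells often keep growing and contain more ATP each, so luminescence falls less than cell number. That gives both a higher IC50 and a higher plateau, and is well recognised with CDK4/6 and Aurora inhibitors. Check whether your five share cell cycle targets.

Two imaging artefacts could give the same pattern. Treated cells that are rounded or mitotic may come off in the plate washer, or the analysis may reject enlarged and lobed nuclei or merge clustered ones. Good DMSO CVs and a matching repeat exclude neither, because both would depend on treatment.

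Start by opening the existing images with the outlines displayed. Compare DMSO, one agreeing compound and the five others, near the IC50 and at the top dose. Sparse, large, correctly outlined nuclei support real enlargement, and integrated Hoechst intensity will help reveal polyploidy. Visible nuclei without outlines mean you should widen the size and shape limits and reanalyse. Bare patches in a consistent position suggest washer loss. Rescan a few whole wells too, in case your four fields miss unevenly distributed survivors.

Uniform cell loss won't be obvious in those images, so on the next plate, add Hoechst at about 1 µg/mL directly to the medium for 30 minutes and image before and after fixing and washing. If treated wells lose proportionally more cells, slow the dispense and raise the aspiration height, or image without washing. Glance at brightfield too, and in the unlikely event that treated cells lack a Hoechst-visible nucleus, count with a whole-cell stain, since nuclear counts would miss them. Count the duplicate plate live in the same way, then run the ATP assay on those very wells. Higher ATP per cell than in DMSO, with accurate outlines, confirms the biological explanation.

In that case, use counts for antiproliferative potency and report ATP as a separate measure. Include a plate counted at dosing and a dead-cell stain in the live wells, so you can tell arrest from killing.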